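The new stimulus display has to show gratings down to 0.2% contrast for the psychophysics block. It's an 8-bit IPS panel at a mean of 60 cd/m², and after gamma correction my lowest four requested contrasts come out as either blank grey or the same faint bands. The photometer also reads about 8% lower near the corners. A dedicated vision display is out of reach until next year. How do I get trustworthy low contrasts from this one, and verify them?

Use dithering, specifically the noisy-bit method. Near mid-luminance, one 8-bit step changes luminance by about 1.2%, giving roughly 0.6% Michelson contrast, so your lowest gratings round to nothing or to the same step.

Compute the grating in floating point, apply your inverse gamma, then randomly round each pixel up or down, independently on every frame. A value of 186.3 becomes 187 on 30% of occasions. Dither last, leave the graphics lookup table at identity, and use native resolution with dynamic contrast and colour management off. If the noise is visible, sit observers farther back or try bit-stealing, available as PseudoGray in Psychtoolbox, which trades tiny colour errors for finer steps.

To verify, warm up for 30 minutes and send large patches at the grating's peak and trough values through the same code. At 0.2%, expect 60.12 and 59.88 cd/m². Alternate them at least 20 times to cancel drift, using a photometer resolving 0.01 cd/m², then plot measured against requested contrast up to 2%. Kinks suggest calibration errors or the panel's own dithering, so remeasure every grey level near the mean before trying another monitor.

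The corner falloff is ordinary and barely affects local contrast. Keep stimuli central and calibrate there. Dither the background and blank intervals too, so noise cannot reveal the target.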